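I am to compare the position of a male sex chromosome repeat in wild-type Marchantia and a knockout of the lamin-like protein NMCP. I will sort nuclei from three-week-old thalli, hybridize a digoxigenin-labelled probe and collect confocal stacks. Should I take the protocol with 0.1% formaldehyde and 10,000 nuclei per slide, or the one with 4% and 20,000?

The stronger fixative appeals, since these mutant nuclei may be fragile. But I would be crosslinking two differently organized samples and then relying on a probe to reach the same site in both. Probes report only what they can touch, so whichever sample is more obstructed seems to have less target. Antibodies to proteins on nanoparticles give much weaker signals in serum, for instance, probably because loose proteins cover sites that are still there.

Here the obstruction could be crosslinks that hinder strand separation or probe entry, though that is untested. What is known is that routine fixation can erase this abundant repeat's signal in the knockout while wild type stains well. I could end up with no mutant positions to measure.

I will take the 0.1% protocol for both genotypes, using 125 µL of 16% stock in 20 mL. That should reveal the mutant locus and leave the wild-type one compact and peripheral. Since it is only a working value, I will pilot 0.3% and 1% beside it, all for thirty minutes under vacuum, and keep one concentration that gives intact DAPI outlines and high, comparable detection in both.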